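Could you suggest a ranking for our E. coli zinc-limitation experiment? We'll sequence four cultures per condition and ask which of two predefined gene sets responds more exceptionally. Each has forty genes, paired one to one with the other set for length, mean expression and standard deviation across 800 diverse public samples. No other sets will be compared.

Whenever groups of genes compete on fold change, I ask whether one is simply more excitable in general. A score can reward the wrong quality, much as a surfactant's halo on agar probably rewards solubility as well as activity. In a genome-wide search, variable pathways crowd out constrained ones, and you would regress out plasticity estimated from a compendium.

To favour either side, however, plasticity has to differ between them. It is calculated from mean expression and standard deviation across conditions, and your sets are paired on both. Neither has a head start. Rank by ordinary log2 fold change and compare the two sets directly.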